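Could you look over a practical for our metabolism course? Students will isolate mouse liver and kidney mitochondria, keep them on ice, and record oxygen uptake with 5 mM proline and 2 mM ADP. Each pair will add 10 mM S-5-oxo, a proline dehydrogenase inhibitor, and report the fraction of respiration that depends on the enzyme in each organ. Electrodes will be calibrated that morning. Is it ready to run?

Your students will use one compound to measure an enzyme's contribution in two organs, which assumes that it works equally well in both. Wherever an inhibitor falls short, the activity it leaves behind gets credited to something else, and a difference in drug response passes for a difference in metabolism.

Here that would happen in kidney. At 10 mM, S-5-oxo inhibits proline-driven respiration in mouse liver mitochondria but leaves kidney respiration essentially unchanged. The evidence comes from one laboratory, and the reason is unknown. Your class would probably decide that kidney burns proline without proline dehydrogenase.

Yet the older inhibitor, tetrahydro-2-furoic acid (THFA), suppresses that respiration in both organs, so resistance to S-5-oxo doesn't rule the enzyme out. Rewrite the handout around THFA at 2, 5 and 10 mM, with proline fixed at 5 mM because the two compete. Before the class, check those doses in a direct enzyme assay on permeabilized mitochondria from each organ, expecting 10 mM to remove more than four fifths of the activity. Have the students look for a dose-dependent fall in respiration, and report the THFA-sensitive fraction as a minimum estimate of the enzyme's contribution.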